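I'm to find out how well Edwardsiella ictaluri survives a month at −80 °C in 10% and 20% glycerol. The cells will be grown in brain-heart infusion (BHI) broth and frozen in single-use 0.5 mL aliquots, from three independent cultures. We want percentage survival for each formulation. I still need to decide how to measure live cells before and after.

Repeated thawing would be the standard worry, but each tube is used once.

What bothers me is that I'd be defining "alive" as able to found a colony alone. If a medium carries a stress that cells normally overcome together, that definition excludes living cells. With this organism, plain BHI agar can give patches and few separate colonies, probably because of peroxide. Freeze-injured cells might be more vulnerable still, though that's my guess. I could end up blaming the freezer for deaths on the plate.

Bovine liver catalase at 100 U/mL restores isolated colonies, so it goes into both the starting and final counting plates. For 500 mL of agar at 45–50 °C, I'll need 20 mg of a 2,500 U/mg powder, freshly dissolved and filter-sterilized. I'll pour just before each time point and check that counts track dilution. If anyone wants selective plates, I'll test those against this agar too.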